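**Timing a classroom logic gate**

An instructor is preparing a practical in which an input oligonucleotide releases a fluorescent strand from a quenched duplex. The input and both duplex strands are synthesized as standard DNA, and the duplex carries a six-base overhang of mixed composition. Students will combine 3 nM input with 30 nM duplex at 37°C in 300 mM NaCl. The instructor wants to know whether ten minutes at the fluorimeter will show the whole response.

The fluorescence rises as input binds the overhang and replaces the labelled strand one base pair at a time. When the overhang and its adjoining strand are peptide nucleic acid (PNA), this exchange is slow and calls for ten overhang bases. Here every strand is DNA, so six bases should bring the rate constant k near its usual ceiling of 10⁶ M⁻¹s⁻¹. With excess duplex at concentration R, 90% completion takes 2.3/(kR), or about 80 seconds. Keep the design and read every few seconds. Ten minutes should be ample.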